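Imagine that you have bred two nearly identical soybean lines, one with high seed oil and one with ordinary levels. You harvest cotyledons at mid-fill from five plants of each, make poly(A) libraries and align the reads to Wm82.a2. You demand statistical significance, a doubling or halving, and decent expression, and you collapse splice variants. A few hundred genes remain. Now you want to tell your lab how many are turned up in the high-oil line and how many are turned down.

Hold off on that slide, because you have assumed that every identifier stands for a messenger RNA. In this annotation, dozens stand for stretches of ribosomal DNA. Some rRNA always slips through poly(A) selection, and when one line's libraries contain less, all those stretches look turned down in that line. Why didn't your filters help? The signal is strong and reproducible, and each stretch has its own locus name. Splitting multimapped reads among them leaves the difference in place, too. You could find that one in four, even one in three, of the entries on that side is the same observation repeated.

So start with sequences, since the descriptions may mislead you. Align your transcripts to the nuclear and organellar rRNAs. Mark anything around ninety percent identical over a hundred bases, and look over the near misses. Now write down four numbers: up and down with the marked models, and up and down without them. That is the step I most want you to remember. Leave the ribosomal protein genes in, as a separate category. They make proper messages and can even move the opposite way.

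Then ask whether rRNA content explains the block. For each library, divide rRNA reads by all reads, counting each just once, and call that f. Graph it by line and by extraction batch. Work out f/(1−f) for each line and take the ratio. Once you normalize to mRNA, that is approximately the fold change your marked models should share.

Now rerun normalization and testing without them, one entry per locus. For RPKM, multiply the count by a billion, then divide by the product of length in bases and mapped non-rRNA reads. Apply your expression threshold to the mean of whichever line is higher. Finally, question any remaining hit that rises and falls with f within a line.

The evidence behind this advice is narrow, and your four numbers may show little effect. Nor have you proved an extraction artifact. To learn whether the lines truly differ in rRNA, measure it independently in unselected RNA.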